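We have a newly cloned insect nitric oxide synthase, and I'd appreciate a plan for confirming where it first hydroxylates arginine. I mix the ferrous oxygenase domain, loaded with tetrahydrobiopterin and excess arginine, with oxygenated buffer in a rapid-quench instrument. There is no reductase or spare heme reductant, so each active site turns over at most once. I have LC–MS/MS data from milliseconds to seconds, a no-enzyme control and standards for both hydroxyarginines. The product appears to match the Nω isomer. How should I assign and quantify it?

You can assign it by the ordinary comparison with standards. A monohydroxyarginine becomes ambiguous when the reaction also makes Nδ,Nω-dihydroxyarginine, which can lose a hydroxyl without enzyme and leave a misleading isomer behind. Your active sites get only one turnover, starting from bound arginine, so there is no second oxidation to supply that compound. There is therefore no reason to spend a week aging and reinjecting samples.

1. Run both standards in your quenched reaction matrix. Establish their retention times and choose fragments that distinguish them, because hydroxyarginines have the same mass and can coelute.
2. Compare the product's retention time and fragment ratios with each standard. Spike a portion of one sample with the Nω standard, and check that the peak grows without a change in shape or fragment ratios.
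3. Inspect the no-enzyme control for hydroxyarginine in the reagents or an interfering signal, and subtract any background.
4. Prepare a calibration curve in the same matrix and convert peak areas to concentrations, preferably using an internal standard. Determine the detection limit for the Nδ isomer too, so that you can say how much could have escaped notice.
5. Plot product concentration against reaction time. If it rises in a single phase, fit P(t) = A[1 − exp(−kt)], where A is the final concentration and k is the observed formation rate constant.
6. Divide A by the heme concentration, allowing for dilution during mixing and quenching. Expect no more than one product per heme. Less is common, because some oxygen activation is unproductive. Repeat with an independent protein preparation to gauge the uncertainty.

If the identity checks agree, draw a solid arrow directly from arginine to Nω-hydroxyarginine. That is the established first step for nitric oxide synthases. Report it with the rate constant, the yield per heme and the detection limit for the other isomer.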